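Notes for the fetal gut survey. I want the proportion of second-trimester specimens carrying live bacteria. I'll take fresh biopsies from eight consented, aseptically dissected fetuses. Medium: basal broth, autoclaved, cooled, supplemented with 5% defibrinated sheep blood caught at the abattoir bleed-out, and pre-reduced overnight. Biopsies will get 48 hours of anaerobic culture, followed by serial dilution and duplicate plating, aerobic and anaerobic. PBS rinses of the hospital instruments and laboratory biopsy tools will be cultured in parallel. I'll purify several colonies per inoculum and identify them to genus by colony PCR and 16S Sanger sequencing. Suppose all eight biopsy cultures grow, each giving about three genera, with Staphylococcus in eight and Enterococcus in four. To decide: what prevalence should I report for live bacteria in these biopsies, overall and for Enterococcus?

The blood goes in after autoclaving, and it was caught at an abattoir bleed-out. Blood collected that way passes over hide and a cut wound, and readily picks up staphylococci, enterococci and other skin and gut bacteria. Nothing afterwards sterilises it.

The amount matters little. A 10 ml culture contains 0.5 ml of blood, so even ten organisms per ml would seed nearly every tube. Overnight pre-reduction and 48 hours in rich broth could take those few cells to dense growth, and both genera grow well anaerobically. Staphylococcus in all eight, with Enterococcus in some, is just what a shared, lightly contaminated medium could give. Picking only a few colonies would add to the patchiness, and genus-level 16S cannot tell ovine from human strains.

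The instrument rinses help only if they go through the same blood broth and enrichment. Growth there would implicate the medium or tools, while clean rinses plated directly would say nothing about the blood.

I should report no prevalence from these cultures, either overall or for Enterococcus. The figures 8/8 and 4/8 describe the broths, and could arise with every biopsy sterile.

Before using any specimens, I'll switch to aseptically collected, sterility-tested blood or a fully sterilised medium. I'll carry several uninoculated tubes from each batch through every step, along with the rinses, and plate some tissue homogenate directly. Biopsy growth will count only when those matched controls stay clean.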